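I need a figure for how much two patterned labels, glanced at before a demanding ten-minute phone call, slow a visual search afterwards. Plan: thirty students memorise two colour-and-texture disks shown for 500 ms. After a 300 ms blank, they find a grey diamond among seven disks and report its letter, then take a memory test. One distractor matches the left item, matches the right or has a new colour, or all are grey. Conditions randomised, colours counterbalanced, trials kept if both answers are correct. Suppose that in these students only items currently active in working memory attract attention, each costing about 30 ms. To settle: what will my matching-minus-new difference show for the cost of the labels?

A matching distractor costs time here only while the remembered item is active in working memory. In the planned task, the search begins 300 ms after the disks disappear, and the students are holding them for a test moments later. Keeping only correct trials further favours occasions when the items were being maintained.

Each matching display contains one match, so if both items are active, left and right matches should each slow responses by about 30 ms relative to a new colour. The costs don't add to 60 ms. If only one item is active at a time, the average would be nearer 15 ms.

The labels are in a different state. A demanding ten-minute call occupies working memory, and two briefly seen patterns will almost certainly be displaced. The person might still recognise them afterwards from long-term memory, but under the stated assumption that would not attract attention unless they were brought back to mind. Randomising and counterbalancing cannot bridge this difference in timing.

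To measure the relevant cost, show the labels, insert the call or an equally demanding ten-minute task, and run the search without a reminder, leaving any memory test until afterwards.

As planned, the difference will be about 30 ms, but it will describe items being actively held in mind. The expected cost of the labels after the call is approximately zero.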